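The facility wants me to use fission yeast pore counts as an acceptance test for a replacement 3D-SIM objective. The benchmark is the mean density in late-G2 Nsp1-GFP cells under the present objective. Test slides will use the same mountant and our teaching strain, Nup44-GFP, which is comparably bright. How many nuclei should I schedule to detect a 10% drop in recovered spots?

Before calculating a sample size, I notice that my standard object would be labelled on one subunit for the benchmark and another for the test. That alone can displace a count, and more observations just measure the displacement more precisely. If Nup44-GFP reads low, I could reject a good lens. If it reads high, I could accept a poor one.

Pore counts in this system depend reproducibly on the tagged nucleoporin. There's no established explanation, and comparable brightness within one subcomplex doesn't make a benchmark portable.

I'll first establish a Nup44-GFP baseline on the present objective, using independent cultures with Nsp1-GFP alongside. For the test, I'll image slides from each Nup44-GFP preparation under both objectives, normalising to the old objective's mean within each experiment. The scatter among those ratios will tell me how many preparations to schedule.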